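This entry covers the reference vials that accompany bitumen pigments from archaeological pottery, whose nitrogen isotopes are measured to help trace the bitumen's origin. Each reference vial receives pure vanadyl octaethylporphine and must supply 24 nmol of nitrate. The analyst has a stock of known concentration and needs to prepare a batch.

Analysts commonly irradiate or overload this standard to offset its insolubility, but poor digestion probably comes from insufficient base.

1. Prepare 0.05 M potassium persulfate in 0.5 M NaOH, because this achieves nearly complete conversion without ultraviolet exposure.
2. Dry only 6 nmol, since every molecule supplies four nitrogens.
3. Add 1 mL, seal, and autoclave to drive oxidation, initially for 55 minutes at 120°C.
4. Confirm about 24 nmol of nitrate above the blank, rechecking alkalinity if short.
5. Keep irradiating bitumen pigments until unirradiated splits agree, because they remain unvalidated.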